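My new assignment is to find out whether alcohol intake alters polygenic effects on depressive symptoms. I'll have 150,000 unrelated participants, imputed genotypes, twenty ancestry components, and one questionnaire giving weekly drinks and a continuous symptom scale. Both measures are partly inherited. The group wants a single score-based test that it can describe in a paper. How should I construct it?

Calling one of these the exposure is only our choice, since each is a heritable characteristic that could respond to the other. If I build a regressor from something downstream of my outcome, I risk using the outcome to explain itself.

People may drink in response to low mood, some genotypes more than others. Writing that tendency as g, reported drinks would include g×symptoms. An interaction scan would collect g's variants, and its score times reported drinks would approximate g²×symptoms. I'd get an upward bias and tell the story backwards. A replication cohort would share the bias, and robust standard errors would merely put an interval around it.

The multiplier therefore has to be the polygenic score for drinking. I'll split 80:20 and standardize both traits. In the larger part, I'll scan symptoms for additive and variant-by-drinking effects, and scan drinking additively. In the smaller, I'll regress symptoms on their additive score, reported drinks, the interaction score, covariates, and interaction score times drinking score, testing that last term. Then the whole procedure gets repeated with the roles exchanged, at 0.025 per direction.

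This costs power, and drinking scores can be weak. I'll first check how well mine predicts intake, and simulate power both ways. If prediction is poor, I'll report that direction is unresolved, even if the product with reported drinks is significant.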